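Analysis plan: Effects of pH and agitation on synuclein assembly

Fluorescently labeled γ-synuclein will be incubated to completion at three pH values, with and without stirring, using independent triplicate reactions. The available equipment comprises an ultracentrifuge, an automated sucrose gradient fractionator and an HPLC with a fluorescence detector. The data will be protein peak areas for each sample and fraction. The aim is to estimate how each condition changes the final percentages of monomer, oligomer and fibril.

**Rationale.** Fibril content will be determined by pelleting before any gradient is interpreted. Dense oligomers can accompany fibrils into 50% sucrose, and the label reports both alike. A condition favoring those oligomers could therefore appear to promote fibril formation. In buffer alone, a short spin sediments fibrils and leaves the oligomers soluble.

**First separation.** Reactions will be resuspended without sonication, and an unspun reference will be retained. A recorded volume will undergo 100,000g for 30 minutes in reaction buffer containing no sucrose. Aliquots for HPLC will be fully dissociated in denaturant before injection. The soluble fraction, s, is defined as supernatant concentration over reference concentration.

**Second separation.** Supernatants will pass directly to 10–50% sucrose step gradients, run at 113,000g for 4 hours. Unspun reference, fresh monomer and preformed fibrils will be run in parallel. All fractions, including material recovered from the tube floor, will be quantified and weighted by volume. The monomer control will fix the monomer zone, and m will be that zone's share of the protein recovered from the supernatant gradient. All deeper protein will be classed as oligomer.

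**Outcomes.** Each reaction will yield percentages of fibril, 100(1 − s), monomer, 100sm, and oligomer, 100s(1 − m). Conditions will be compared with the reaction as the unit of replication.

**Quality control.** Gradient recovery will be reported independently, as the outcomes necessarily sum to 100. Bottom fractions obtained with and without pelleting will be examined by negative-stain microscopy. Residual fibrils will trigger a longer first spin, verified against the fibril control. Pellets lacking clear fibrillar structure will be reported as pelletable material.

**Limitations.** The categories are operational, and small or labile oligomers may be scored as monomer. Because dense oligomers have been characterized principally in one variant, no fixed adjustment will be used, and the spin will be validated for the labeled protein at each pH.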